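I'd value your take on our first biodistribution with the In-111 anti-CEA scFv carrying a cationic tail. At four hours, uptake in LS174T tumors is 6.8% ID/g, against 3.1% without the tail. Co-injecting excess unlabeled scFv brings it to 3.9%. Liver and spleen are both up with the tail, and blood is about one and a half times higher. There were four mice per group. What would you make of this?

The tail raises tumor uptake, but you haven't yet shown that it improves targeting. Tumor is up 2.2-fold and blood about 1.5-fold, so tumor-to-blood improves only about 1.5-fold, which could be within the scatter of four mice. Higher liver and spleen uptake is a real cost, especially for imaging colorectal liver metastases.

Blocking removes 2.9% ID/g, or 43%, which supports a CEA-dependent component. However, the remaining 3.9% exceeds the parent's entire uptake. My best guess is that greater blood exposure and charge-driven retention account for much of the gain, although the block may be incomplete.

First calculate tumor-to-blood, liver, kidney and muscle ratios for each mouse, and check that blocking didn't lower blood activity and that tumor sizes were comparable. Then I'd do the following:

- Run radio-SEC on both tracers before and after four hours in mouse serum at 37 °C. Aggregation or protein binding could explain the liver, spleen and blood together. Check immunoreactive fraction and EDTA stability too, and repurify or relabel if needed.
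- Repeat with blocked and unblocked arms for both constructs, since you need the parent's blockable uptake for comparison. Use six to eight mice per group, matched protein doses and at least a 100-fold block.
- Add an irrelevant scFv with the same tail, or a CEA-negative tumor on the opposite flank. Uptake near 3.9% would support nonspecific retention, while much less would suggest incomplete blocking.
- Add one- and 24-hour groups if the specificity holds, to distinguish delivery from retention.

I'd keep the tail if it increases both CEA-dependent uptake and contrast against the organs that matter. Otherwise, reduce its charge or move to a diabody or minibody, which improves retention through bivalency at the cost of slower clearance.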